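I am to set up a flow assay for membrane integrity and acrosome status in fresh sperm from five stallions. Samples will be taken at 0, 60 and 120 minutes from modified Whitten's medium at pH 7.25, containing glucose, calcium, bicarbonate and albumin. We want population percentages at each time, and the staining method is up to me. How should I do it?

The percentages must describe everyone, but the instrument can only score cells that arrive alone. If joining a clump depends on the property I'm measuring, whatever removes clumps will skew it. I remember that bacteria which pile up thickly on roots get underrated, because their aggregates wash off before plating.

So who clumps here? In capacitating medium it is the motile sperm, head to head, while the dead drift free. My time course could show apparent dying that was really agglutination.

That rules out live staining, which would miss enough living sperm to put integrity 20–30 points low and exaggerate total acrosome reaction. Nor can I disperse first, since that damages membranes. At each time I'll record total motility, stain a million sperm in 1 mL of PBS with 1 µL of fixable viability dye for 30 minutes, and add 145 µL of 16% paraformaldehyde. I'll refrigerate the tubes in the dark and, within six hours, wash, apply 1% Triton X-100 for ten minutes, wash, and label with FITC-PSA in Accumax. Any tube whose integrity trails motility by much more than four points goes under the microscope to be checked for clumps.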